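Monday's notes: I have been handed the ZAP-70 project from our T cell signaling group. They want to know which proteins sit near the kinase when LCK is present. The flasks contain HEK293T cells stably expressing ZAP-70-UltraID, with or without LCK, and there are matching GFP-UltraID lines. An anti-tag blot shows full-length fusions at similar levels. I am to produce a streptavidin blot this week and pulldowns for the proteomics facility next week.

The usual first choice would be 50 µM biotin for 10 minutes, and I should check whether anything argues against it. That pulse can fail in primary human T cells that have been activated and expanded, where I would begin with 500 µM for 16 hours. But my flasks hold HEK293T cells. The bait comes from T cell biology, whereas the difficulty belongs to the host cell. UltraID normally labels quickly in this line, so I will use the standard pulse. An overnight incubation would sacrifice time resolution and could raise background.

1. I will plate the bait and GFP lines, with and without LCK, at equal density. Parental cells will show me the naturally biotinylated proteins.
2. I will give one dish of each 50 µM biotin for 10 minutes at 37°C and leave its twin unsupplemented. That pairing tells me what the pulse itself contributes.
3. I will move the dishes onto ice and wash several times with cold PBS, gently because these cells detach easily. Any biotin carried into the lysate would compete for the beads.
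4. I will lyse, load equal protein and probe with streptavidin and the tag antibody. I am looking for a clear rise after the pulse and a bait pattern that differs from the GFP pattern.
5. If the blot passes, I will scale up with the same conditions and prepare independent replicates, saving some total lysate in case LCK changes protein abundance.
6. I will compare each bait pulldown with its own GFP control, and then compare those enrichments with and without LCK, keeping the hits that recur.

If the bait lanes turn out blank, the GFP fusion will help me tell a construct fault from a reagent fault. For now, I have no reason to alter the protocol, and I will seed the dishes today.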